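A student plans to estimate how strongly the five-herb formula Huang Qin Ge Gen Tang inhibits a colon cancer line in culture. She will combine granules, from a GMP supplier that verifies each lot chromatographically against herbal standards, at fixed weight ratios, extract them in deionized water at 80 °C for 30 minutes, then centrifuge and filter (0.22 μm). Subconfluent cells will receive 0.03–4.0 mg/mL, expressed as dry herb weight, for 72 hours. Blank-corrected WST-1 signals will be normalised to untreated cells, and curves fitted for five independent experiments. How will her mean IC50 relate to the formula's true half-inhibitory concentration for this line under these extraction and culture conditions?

One thing that repeated experiments could miss is variation between herb lots, since five runs from one lot share its composition. To matter against the ordinary scatter of cell IC50s, potency would have to differ by roughly one and a half to twofold. Chromatographically verified granules, fixed ratios and a defined extraction make that unlikely. Losses during heating and filtration are part of the preparation you are asking about, so they do not count as bias.

The extract could also contribute to the readout, because it is coloured and Scutellaria flavonoids can reduce tetrazolium salts. That would make treated wells look more viable and raise the IC50. For a curve of ordinary slope, an uncorrected signal equal to a tenth of the control at the midpoint would raise it by roughly 20 to 50 percent. Interference should be greatest at the top doses and smaller near the midpoint, particularly as the most reactive flavonoids tend to oxidise during 72 hours in medium. Making the blanks cell-free wells with matching extract doses, incubated alongside, largely removes it.

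I would therefore expect her mean IC50 to be a reasonable estimate of the true value under these conditions, within normal experimental variation, provided the doses bracket the midpoint. Any residual optical bias would probably be modest and upward. She should record the lots and report the result in dry herb equivalents, as the concentration that halves the viable-cell metabolic signal at 72 hours, which reflects both slowed growth and cell death.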